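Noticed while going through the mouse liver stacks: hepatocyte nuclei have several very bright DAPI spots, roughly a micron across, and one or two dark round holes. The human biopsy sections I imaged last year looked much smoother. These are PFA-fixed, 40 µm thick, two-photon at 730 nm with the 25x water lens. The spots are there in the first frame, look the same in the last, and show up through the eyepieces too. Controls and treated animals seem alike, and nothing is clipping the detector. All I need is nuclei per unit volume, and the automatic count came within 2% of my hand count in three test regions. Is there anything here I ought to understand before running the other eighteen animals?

Nothing is wrong, so go ahead with the other eighteen. The bright spots are chromocentres, clusters of AT-rich satellite DNA that bind DAPI strongly. They are prominent in mouse nuclei and much less so in human ones. The dark holes are nucleoli, which contain little DNA.

Your 2% agreement shows that the software copes with both, so keep the same settings and follow two counting habits:

1. Count nuclei by their centres within a fixed volume a few microns inside the cut surfaces, so that partial nuclei don't inflate the density.
2. Include a treated animal in your hand checks if you haven't already, as changes in nuclear size can affect splitting.

Report the result as nuclei rather than cells per volume, because many mouse hepatocytes are binucleate.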